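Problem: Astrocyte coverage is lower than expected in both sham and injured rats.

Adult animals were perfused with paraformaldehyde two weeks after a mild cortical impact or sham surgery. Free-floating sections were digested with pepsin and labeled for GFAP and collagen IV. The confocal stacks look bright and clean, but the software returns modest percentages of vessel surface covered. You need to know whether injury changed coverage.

Most people first lower the collagen threshold or close small gaps. Neither recovers long unstained stretches. In rat sections, the most heavily GFAP-wrapped segments often stain faintly or not at all for collagen IV, even in shams after pepsin, so the mask discards the best-covered surface.

To correct this, take the following steps.

1. Label vessels independently, and verify that the label runs through GFAP-dense stretches without weakening GFAP staining. In mice, tomato lectin can miss over a third of vessel area, and fluorescent gelatin perfusion can reduce GFAP-positive area.
2. Build the surface from that label, never patching it with GFAP.
3. Set one contact distance from the offset to clearly apposed processes.
4. Calculate 100 × surface within that distance of GFAP / total surface for each rat.
5. Recalculate on collagen-positive segments in both groups. The evidence is limited and qualitative, so this is how you learn the size of your bias.

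If restaining is impossible, explicitly limit the result to collagen-positive segments. Mention the gaps in legends, without interpreting them as lost basement membrane.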